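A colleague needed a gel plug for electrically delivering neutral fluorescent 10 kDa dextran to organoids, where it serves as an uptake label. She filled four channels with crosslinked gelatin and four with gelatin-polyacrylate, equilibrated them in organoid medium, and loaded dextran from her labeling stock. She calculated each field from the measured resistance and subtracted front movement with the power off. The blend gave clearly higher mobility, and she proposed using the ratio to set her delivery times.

Her proposal is sound. Such ratios become unreliable when tracer and cargo differ in size, since bigger molecules may lag in plain gelatin and gain speed in an anionic blend. That pattern is not seen by every lab, and anyone changing cargo should check it with a size-matched tracer. Here, however, she tracked the very dextran she will deliver, in the medium she will use. Any effect of size is already included in her measurements, so additional tracers would not change the decision. She should adopt the blend and use her ratio.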